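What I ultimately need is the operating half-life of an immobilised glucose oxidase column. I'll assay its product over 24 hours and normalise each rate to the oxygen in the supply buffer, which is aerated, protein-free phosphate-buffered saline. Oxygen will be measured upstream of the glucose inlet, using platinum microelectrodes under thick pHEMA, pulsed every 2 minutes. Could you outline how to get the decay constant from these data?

Ordinarily you would divide rate by measured oxygen and fit an exponential, but your denominator will drift. In air-saturated buffer, these electrodes gain roughly two thirds in signal over a day of 2-minute pulsing. Even a perfectly stable enzyme would appear to decay.

Pulse hourly instead, which makes that drift about twenty times smaller, and collect product samples at the same times. Plot ln(rate/oxygen) against time, take the decay constant k as minus the slope, and report ln(2)/k from those hourly pairs as the half-life.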